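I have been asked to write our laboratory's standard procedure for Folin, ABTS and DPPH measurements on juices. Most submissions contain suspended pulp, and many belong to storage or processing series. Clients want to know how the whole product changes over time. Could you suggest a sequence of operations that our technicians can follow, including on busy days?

Build the procedure around one rule: solids come out after the reaction, immediately before measurement. Clearing an extract earlier can remove reactive material, whether you use a membrane or a fast spin. For Folin, the loss can reach about a third, though it seems much smaller for DPPH. Because it differs among samples, it can hide changes your clients care about.

1. Combine juice and ethanol at 1:4 by volume and sonicate for 30 minutes.
2. Redisperse the sediment before taking or diluting any aliquot.
3. Incubate the uncleared aliquot with the assay reagents for the full period, spacing tubes so that all react equally long.
4. Filter through 0.22 μm Nylon 66 and measure without delay, using 760 nm for Folin.
5. Apply identical handling to calibrants and reagent blanks.
6. Express Folin results as gallic acid equivalents, using dilution factor × (blank-corrected absorbance − intercept) / slope. Note on reports that other reductants also respond.

Require validation for each product, as support for this approach covers little variety in juices or membranes. Technicians should compare reacted standards with and without filtration, because adsorbed ABTS or DPPH dye looks like antioxidant activity. They should also read a filtered sample blank lacking colour reagent and obtain agreement at two dilutions. Finally, have them test both orders on split extracts, including the first and last of each series, and record the percentage shortfall as 100 × (1 − result clarified before / result clarified after).

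Permit early clarification when that shortfall is negligible or the client wants dissolved compounds only, and always require it for HPLC. If workload forces it, use a low-speed spin followed by filtration for the entire series. State that those results describe the clarified fraction and probably understate the whole product.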